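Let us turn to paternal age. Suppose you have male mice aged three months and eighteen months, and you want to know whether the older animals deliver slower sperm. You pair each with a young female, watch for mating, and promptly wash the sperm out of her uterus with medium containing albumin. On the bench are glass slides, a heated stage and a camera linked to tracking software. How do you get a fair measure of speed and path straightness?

First, give both slide and coverslip a nonadhesive coating, such as dried 0.5–1% agarose, and verify it against bare glass using fresh ejaculated sperm. You want about a tenth or fewer attached, with tails beating normally. Why bother? Despite albumin, most freshly ejaculated mouse sperm stick to glass by their heads, and the software reads their tethered wriggling as slow swimming. An age difference in stickiness would then pass for a difference in speed. Never check your coating with epididymal sperm, because they barely stick even without it.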